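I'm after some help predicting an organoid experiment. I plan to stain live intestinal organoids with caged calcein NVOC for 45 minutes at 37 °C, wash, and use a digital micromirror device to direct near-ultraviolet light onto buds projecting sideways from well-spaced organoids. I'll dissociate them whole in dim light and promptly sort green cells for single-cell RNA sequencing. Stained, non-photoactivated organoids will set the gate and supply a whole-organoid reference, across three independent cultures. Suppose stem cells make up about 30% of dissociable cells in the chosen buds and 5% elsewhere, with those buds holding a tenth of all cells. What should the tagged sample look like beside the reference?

I start with the reference, which contains the buds too: a tenth of the cells at 30% and the remainder at 5% gives 7.5% stem cells.

My main concern is whether cells outside the buds could turn green enough to be sorted, since they outnumber the targets nine to one. If about 11% of them passed the gate, they would make up half the tagged sample and lower its stem fraction to about 17.5%. That seems unlikely here. Sideways buds on well-spaced organoids leave little other tissue in the light path, scattered light should be much weaker than direct illumination, and the stained, unactivated control accounts for background uncaging.

Calcein can also pass through gap junctions, but I expect mainly a dim fringe at the bud neck, with transfer ending on dissociation. Leaked calcein is charged and poorly taken up by other cells. Even if 2% of outside cells passed the gate, the stem fraction would still be about 26%.

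I therefore expect a distinct green population of up to roughly a tenth of the cells, containing close to 30% stem cells against 7.5% in the reference. That is about fourfold enrichment, with more Lgr5- and Olfm4-expressing cells and correspondingly fewer mature enterocytes.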